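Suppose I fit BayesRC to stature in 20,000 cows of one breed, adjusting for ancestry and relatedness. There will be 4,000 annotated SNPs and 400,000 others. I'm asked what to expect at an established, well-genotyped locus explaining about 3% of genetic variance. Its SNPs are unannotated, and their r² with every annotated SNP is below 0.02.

Population structure is the obvious worry, but this is one breed with ancestry and relatedness accounted for.

I will, though, be reading signal in the larger of two unequal classes. Faint effects can migrate there through correlated substitutes, so hundreds or thousands of tiny outside effects can accompany a perfect annotation. Those need simulation before interpretation.

This locus is large, however, and nearly uncorrelated with anything annotated. Its SNPs are poor substitutes for the annotated ones, so displaced small effects can't account for it.

I expect strong support in the remainder, possibly shared among adjacent SNPs. I'll run the usual independent chains, sum inclusion probabilities over 50 kb windows, and report a well-supported window there as a locus that the annotation missed.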